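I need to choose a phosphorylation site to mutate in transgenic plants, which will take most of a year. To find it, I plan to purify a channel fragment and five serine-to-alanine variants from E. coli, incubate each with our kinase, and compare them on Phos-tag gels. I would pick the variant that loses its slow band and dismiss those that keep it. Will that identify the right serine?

It could dismiss the right one. Substrates can arrive from E. coli already phosphorylated, so a variant lacking your kinase's site might still show a slow band. Run all six purified proteins on Phos-tag gels with and without alkaline phosphatase. Where there is one unmoved band, proceed directly. Where a slow band shifts down, treat that preparation with phosphatase and remove the enzyme. Give every protein its own time-zero lane, since leftover phosphate could differ among them. Take forward the variant that loses the gain over time zero seen with the wild-type fragment.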